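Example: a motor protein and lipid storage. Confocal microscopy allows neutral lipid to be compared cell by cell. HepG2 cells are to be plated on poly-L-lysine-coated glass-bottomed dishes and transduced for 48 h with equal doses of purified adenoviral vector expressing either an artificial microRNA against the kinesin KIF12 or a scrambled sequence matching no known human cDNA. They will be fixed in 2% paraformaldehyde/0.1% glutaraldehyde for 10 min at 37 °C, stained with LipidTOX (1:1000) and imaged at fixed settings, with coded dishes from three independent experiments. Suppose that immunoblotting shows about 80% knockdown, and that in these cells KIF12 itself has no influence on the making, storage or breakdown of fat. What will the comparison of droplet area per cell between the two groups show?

The measured lipid begins as fatty acid taken from the medium or made by the cell. It can be oxidised, built into membranes, secreted in lipoproteins or stored in droplets. By assumption KIF12 affects neither synthesis, storage nor breakdown, so an 80% knockdown gives no reason for the stored amount to change. Adenoviral entry and the load on the microRNA machinery could alter metabolism, but equal doses of purified vector impose much the same burden on both groups.

The microRNA sequence is not shared, however. Its seed could repress unintended transcripts that the scrambled sequence leaves alone, and the reverse is also possible, since lacking a full cDNA match does not exclude seed matches. Such repression is common but usually modest for each gene. To shift droplet area beyond the variation between experiments, it would have to hit a controlling step in lipid handling or appreciably disturb growth. That can happen, but nothing here suggests it, and it is not the likeliest outcome for a given sequence.

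At fixation, the aldehydes crosslink the surrounding proteins and leave neutral lipid in place. No alcohol or detergent step is described that would extract it, and poly-L-lysine helps retain the cells. LipidTOX then partitions into droplet cores. Glutaraldehyde adds some autofluorescence, but at 0.1% for ten minutes this should be weak beside stained droplets and equal between groups. Imaging leaves out droplets that are too small or outside the focal plane, and merges those that touch. Altered droplet positioning could therefore change area without changing lipid, but this would require substantial redistribution, for which there is no evidence here.

The comparison should show essentially the same droplet area per cell in both groups, with broad, overlapping distributions and no consistent difference across the three experiments. An unexpected reproducible difference would call for a second targeting sequence and rescue with resistant KIF12 before being attributed to the motor.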